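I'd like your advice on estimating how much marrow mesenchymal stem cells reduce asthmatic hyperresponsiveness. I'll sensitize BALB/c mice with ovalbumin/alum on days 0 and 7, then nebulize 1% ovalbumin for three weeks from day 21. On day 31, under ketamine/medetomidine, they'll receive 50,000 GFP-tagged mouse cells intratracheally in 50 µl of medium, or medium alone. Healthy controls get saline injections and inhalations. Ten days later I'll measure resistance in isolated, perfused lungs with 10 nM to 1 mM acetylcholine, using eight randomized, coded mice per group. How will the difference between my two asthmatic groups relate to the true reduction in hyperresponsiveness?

I first ask whether the preparation suits these lungs. Isolated perfusion was developed largely in bigger animals and needs intact, ventilatable airways whose smooth muscle the agonist can reach. Ovalbumin-challenged mouse lungs meet those requirements. They lose central reflexes, but both asthmatic groups lose them equally.

Could the cells themselves alter resistance, regardless of asthma? They would need to obstruct or inflame many airways ten days later. At roughly a few picolitres each, 50,000 cells occupy only about 0.1–0.2 µl, and most will have been cleared by then. Anaesthesia and the fluid load are matched by the medium group, so I expect little distortion.

GFP can be immunogenic in BALB/c mice and might shorten cell survival. However, these cells act mainly through early signalling, and a response to so small a dose should be minor beside continuing ovalbumin challenge.

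I therefore expect the difference between your asthmatic groups to be a fair estimate of the true reduction in lung-intrinsic hyperresponsiveness at day 41, with no substantial bias in either direction. I'd compare the full acetylcholine curves and express the reduction as a fraction of the gap between medium-treated asthmatic mice and healthy controls.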